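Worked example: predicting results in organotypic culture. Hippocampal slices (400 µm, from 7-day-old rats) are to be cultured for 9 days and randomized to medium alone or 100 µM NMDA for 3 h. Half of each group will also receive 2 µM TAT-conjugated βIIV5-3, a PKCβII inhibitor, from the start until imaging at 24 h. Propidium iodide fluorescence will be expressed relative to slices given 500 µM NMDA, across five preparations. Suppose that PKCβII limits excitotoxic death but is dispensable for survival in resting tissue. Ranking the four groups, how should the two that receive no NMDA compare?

Propidium iodide enters cells whose plasma membranes have failed and fluoresces brightly on binding nucleic acids, so its signal tracks cell death. After nine days in culture, most cells injured by slicing have been cleared, and healthy slices take up little dye. The 500 µM NMDA treatment provides a reference for near-maximal neuronal death. The peptide βIIV5-3 interferes with the binding of activated PKCβII to its anchoring protein, and the positively charged TAT sequence carries it into cells.

If PKCβII restrains excitotoxic injury, inhibiting it should increase death in slices exposed to NMDA. In resting slices there is no such injury to restrain, and we have supposed that the kinase is not otherwise needed for survival.

Could the conjugate itself let dye in? Cationic peptides can damage membranes, but with TAT this generally takes concentrations of roughly tens of micromolar or more. Here a single 2 µM treatment lasts one day, during which proteases will also be degrading the peptide. To separate the two resting groups, it would have to kill enough cells to register on a scale set by widespread neuronal death, which is unlikely at this dose. The inhibitor-only group would also reveal any such toxicity directly.

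**The two groups without NMDA should therefore be about equal, both with low background fluorescence.** From most to least death, the expected ranking is:

NMDA plus inhibitor > NMDA alone > inhibitor alone ≈ medium alone.

The size of the gap between the first two depends on how many neurons survive 100 µM NMDA alone. The bottom two should differ only by ordinary variation among slices and preparations, with no consistent direction. That tie, together with the extra death under NMDA, is the pattern expected of a kinase that protects neurons when they are challenged.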